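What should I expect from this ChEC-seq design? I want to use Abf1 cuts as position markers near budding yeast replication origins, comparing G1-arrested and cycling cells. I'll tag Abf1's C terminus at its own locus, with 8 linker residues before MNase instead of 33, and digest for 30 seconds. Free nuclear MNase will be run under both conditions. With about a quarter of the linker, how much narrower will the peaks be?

**Best answer:** The usual concern is that MNase favours open DNA such as origins, but your matched free nuclease samples cover that.

The shakier step is treating the spacer you added as the entire distance between a reporter and its target. A tethered reporter also inherits the shape and floppiness of whatever carries it. With a mobile attachment point, a shorter spacer changes little. With one propped far from the target, it may stop the reporter working. In neither case does the spread shrink in proportion.

Your attachment point is the end of Abf1, which need not be anywhere near the motif. Geometry alone won't tell you the outcome, but for this protein it is known: 8 residues give essentially the same cleavage pattern as 33. Expect good cutting and no narrowing. If you assign fourfold smaller positional errors, you could mistake ordinary scatter for movement between conditions.

Shortening the linker isn't a safe way to tighten cuts, so I'd build with the established 33 residues, triple FLAG and all. That matters more if you extend the design to other markers, because Rap1 tagged at its C terminus has no detectable cleavage with 8, probably through inadequate reach. To get positions, average the background-subtracted signal around strong, isolated Abf1 motifs in a common orientation, and use the offsets and widths you actually observe. If that pattern is unsuitable, try tagging the N terminus with the long linker and measure its profile afresh.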